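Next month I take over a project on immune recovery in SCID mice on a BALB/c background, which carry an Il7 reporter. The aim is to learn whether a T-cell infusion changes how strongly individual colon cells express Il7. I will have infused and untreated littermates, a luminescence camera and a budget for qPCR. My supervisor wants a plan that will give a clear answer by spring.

I should pair imaging with qPCR and histology in each mouse at one endpoint, and keep the results distinct. In Rag1-deficient C57BL/6 mice, T cells thin the colon wall and lower total light while modestly raising Il7/β-actin. Reading either per cell could therefore get the direction wrong. That outcome varies between labs and isn't established for SCID mice, so I'll test for it here.

After imaging each excised colon, I'll use matching segments for wall thickness, Ki67 staining and qPCR with β-actin plus two validated references. A rise against β-actin alone means dropping that gene.

Is this sure to deliver the answer? No. It detects conflicting readouts, but can't separate stronger expression from an altered cell mixture. For that, the first things to try are measuring nascent Il7 RNA in matched, sorted producers and dividing the fold change in light by the fold change in producer number. Neither is validated for this purpose. I'll promise the three tissue-level results by spring and schedule the sorting as a pilot.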